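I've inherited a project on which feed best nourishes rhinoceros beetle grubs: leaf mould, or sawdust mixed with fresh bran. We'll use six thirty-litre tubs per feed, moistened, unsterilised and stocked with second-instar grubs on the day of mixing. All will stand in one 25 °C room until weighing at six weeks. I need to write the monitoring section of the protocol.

Six weeks is ample time for something to flare up and settle. Wherever a disturbance corrects itself, looking only afterwards makes it seem small or absent. Drug formulators see this in simulated digestion, where aqueous drug can crash within minutes and then partly recover, so that the final sample understates the drop.

My equivalent could be a burst of composting heat in the bran mixture. If that checked the grubs' growth and then passed, I'd wrongly call the mixture poor food.

I don't know that these tubs will heat. However, bulk black soldier fly diets can differ by upwards of 20 °C in one room and end almost level, so a last reading won't reassure me. The protocol will require core and edge temperatures in every tub, daily from mixing, with a note of where the grubs sit. I'll compare peaks and their duration before interpreting weights. If the feeds have different thermal histories, heat stays alongside nutrition as an explanation.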